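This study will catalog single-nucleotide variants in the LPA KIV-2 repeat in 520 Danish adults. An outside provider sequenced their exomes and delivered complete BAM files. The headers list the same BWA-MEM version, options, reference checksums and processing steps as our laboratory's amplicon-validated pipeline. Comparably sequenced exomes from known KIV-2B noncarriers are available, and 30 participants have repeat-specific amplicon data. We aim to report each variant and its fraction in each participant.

Delivered alignments need remapping when their software, settings or reference differ from the validated pipeline or cannot be established. The first mapping decides which reads are assigned to the repeat, and later realignment cannot reverse that. Here the headers confirm an identical pipeline, so remapping would repeat work already done. We will extract directly from the delivered BAMs.

1. We will determine subtype by counting LPA reads containing the short motif that spans the T allele at position 86 of KIV-3 exon 1. The threshold will be the mean plus two standard deviations of the counts in our known noncarriers. This marker is imperfect, but it was established in Europeans and suits this cohort.

2. For participants above the threshold, we will extract the whole repeat. For the rest, we will omit the first-exon region of the reference KIV-2B unit, the third copy in transcription direction, because it attracts foreign reads in noncarriers. Carriers need that region to retain their true variants.

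3. Every extraction will use strict repeat boundaries, since including neighboring kringles greatly reduces accuracy. We will keep multimapping reads, which are expected among nearly identical copies.

4. We will realign the extracted reads to one KIV-2 unit and call variants at fractions down to about 1%.

5. In the 30 participants with amplicon data, we will count true positives (TP), false positives (FP) and false negatives (FN). We will report F1 = 2TP/(2TP + FP + FN) separately for each subtype.

6. We will confirm that the KIV-2B variants at exon 1 positions 14, 41 and 86 have similar fractions within each carrier. Roughly a fifth of participants should lack them, and finding them in nearly everyone will prompt a review of read assignment.

The catalog will give variants and fractions without assigning them to particular copies, which these data cannot resolve.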